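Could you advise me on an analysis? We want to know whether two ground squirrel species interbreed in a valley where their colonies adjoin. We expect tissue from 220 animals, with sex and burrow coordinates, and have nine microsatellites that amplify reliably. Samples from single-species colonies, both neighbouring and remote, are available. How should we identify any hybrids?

You will be looking for a minority among many animals, with only a little evidence about each. In such searches, the ordinary majority can contribute more oddities than the real exceptions do. Crystallographers meet this when screening for bound molecules: protein loops that differ between crystals register as binding, even with nothing added but solvent.

Your equivalent is a pure squirrel that happens to carry allele lengths common in the other species, probably because mutation has produced the same lengths repeatedly. Enough such animals would persuade you that an intact reproductive barrier leaks.

With about ten microsatellites, NewHybrids can misclassify around a tenth of pure animals as hybrids, so measure your own rate first. Use the single-species colonies to simulate parentals, F1s, F2s and backcrosses, and analyse them with your intended settings. If a fraction f of parentals is miscalled, your count must convincingly exceed 220 × f.

Then run both NewHybrids and Structure (K = 2), repeating with and without references and on subsets. Distrust calls that change. Leave those made only by NewHybrids unresolved, since Structure misses some real hybrids. Before claiming interbreeding, type the candidates and references at thousands of SNPs, where recent hybrids should fall between the species.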